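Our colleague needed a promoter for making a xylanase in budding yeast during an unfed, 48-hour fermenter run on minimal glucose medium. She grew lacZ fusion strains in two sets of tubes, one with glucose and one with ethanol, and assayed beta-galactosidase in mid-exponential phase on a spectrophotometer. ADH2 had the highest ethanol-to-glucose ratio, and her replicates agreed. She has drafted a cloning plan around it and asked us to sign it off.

Follow the reporters through one complete glucose batch before cloning anything. Neither set of tubes contained cells that had run out of glucose and turned to their own ethanol, yet those cells must make the xylanase. Under those conditions in minimal medium, ADH2 can be tens of times weaker than during growth on ethanol alone. Replicating the tubes cannot reveal this.

She should make SSA1 the lead candidate, since it rises across the shift and tops out near her harvest time. HXT7, which tops out near 24 hours, is the alternative. Both belong in buffered production medium alongside ADH2, TEF1 and a reporter-free control. She should assay early growth, four-hour intervals around the shift, and later points through harvest, tracking glucose and ethanol as well.

Selection should rest on low early activity and high absolute late activity, because a large ratio can hide a weak promoter. The preference for SSA1 comes from scant GFP evidence, and stress can activate it early. We would sign off after the two finalists have been compared for growth and xylanase titre.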